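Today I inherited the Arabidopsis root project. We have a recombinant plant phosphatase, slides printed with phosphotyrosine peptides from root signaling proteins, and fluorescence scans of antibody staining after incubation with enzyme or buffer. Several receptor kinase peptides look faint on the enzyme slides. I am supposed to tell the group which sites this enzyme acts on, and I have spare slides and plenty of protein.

An antibody reports only the phosphate it can reach. A peptide hidden under bound enzyme can therefore look just like one that was dephosphorylated, however often I repeat the scan.

First I need to know whether fading requires catalysis. I will compare wild type with equally concentrated inactive mutant, scoring well-stained spots as 1 − (treated / buffer). The mutant might dim more spots than wild type. Overlaps need investigation, since a cysteine mutant can hold on to true substrates. Orthovanadate at 100 µM should protect the signal, but it could do that by preventing binding too.

Next I will look for retained protein with an anti-enzyme antibody. Separate treated and buffer slides will get 6 M then 3 M urea, 20 minutes each, and water washes before phosphotyrosine staining. Spots that recover were masked.

The deciding evidence will be HPLC time courses on soluble hits, a random non-hit and a known substrate, quenched with 1% trifluoroacetic acid. The kinase sites remain candidates until I see dephosphorylated peptide accumulate.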